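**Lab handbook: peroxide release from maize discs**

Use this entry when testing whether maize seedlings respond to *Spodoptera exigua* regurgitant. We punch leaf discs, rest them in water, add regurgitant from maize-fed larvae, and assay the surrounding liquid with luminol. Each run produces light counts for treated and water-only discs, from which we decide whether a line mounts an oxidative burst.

1. Compare the signal from 2 µM H2O2 in water and in working-strength regurgitant, without discs. *Mythimna loreyi* secretions can hide rice bursts by suppressing light even at 1:500, but this pairing needs its own check.
2. If light is reduced, **dialyze at 3.5 kDa** against cold water to let small inhibitors escape. Boiling probably won't help, and diluting also thins out elicitors.
3. Retest the retained liquid, because inhibitor may linger.
4. Try it at 1:100, reading at zero, one, three and five hours beside water controls to catch a slow rise.
5. Interpret negatives cautiously, since small elicitors can escape too.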